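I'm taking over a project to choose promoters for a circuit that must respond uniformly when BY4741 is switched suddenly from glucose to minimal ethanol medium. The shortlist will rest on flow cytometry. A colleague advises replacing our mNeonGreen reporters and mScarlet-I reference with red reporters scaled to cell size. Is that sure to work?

Yes, for keeping green dimming out of my shortlist. After this switch, even constitutive mNeonGreen turns weak and variable while mScarlet-I holds, so green/red could make me discard a uniform promoter as noisy. Dropping green removes that artefact whatever causes it. The replacement is already used, though whether it is more accurate overall hasn't been measured.

I'll put mScarlet-I behind each candidate, omit the red reference, and revalidate each with a known stimulus. Because size tracks constitutive expression, I'll divide each single cell's red height by forward-scatter height and choose promoters from those distributions.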